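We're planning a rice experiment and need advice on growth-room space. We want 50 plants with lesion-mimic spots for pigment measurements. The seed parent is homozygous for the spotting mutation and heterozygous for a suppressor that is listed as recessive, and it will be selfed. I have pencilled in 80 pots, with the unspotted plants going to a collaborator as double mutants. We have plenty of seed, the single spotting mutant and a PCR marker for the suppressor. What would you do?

Half of a selfed family like yours is heterozygous for the suppressor, so the yield of spotted plants depends mainly on how that half behaves. A mutation that is recessive for other traits can suppress lesions with just one copy. The listing alone does not tell you what yours does to these spots in this background, so find out before committing the room.

1. Sow a small family, large enough to contain several plants of each genotype. Include the single spotting mutant, matched for age, light and day length.

2. Bring on lesions under the conditions intended for the main experiment. If the single mutants remain unspotted, correct those conditions before going further.

3. Score and genotype every plant in the family, paying most attention to the heterozygotes.

4. Set the spotted fraction p. If heterozygotes spot like the controls and only suppressor homozygotes stay clean, use 0.75. If heterozygotes stay clean too, use 0.25. For partial suppression, use p = a/4 + b/2 + c/4, where a, b and c are the spotting frequencies with zero, one and two suppressor alleles.

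5. Choose N so that Np − 2√(Np(1−p)) is at least 50, which gives about 97.5% confidence. Your 80 pots are enough at p = 0.75. At p = 0.25 they would supply only about 20 spotted plants, and you would need about 260 pots. Add seed for germination losses in either case.

6. Confirm by PCR each plant meant for your collaborator. If one copy suppresses spotting, two thirds of the clean plants will be heterozygotes, and some of their offspring will be spotted.

Let the small family determine the booking. If there is no time to grow it, reserve space for 260 plants.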